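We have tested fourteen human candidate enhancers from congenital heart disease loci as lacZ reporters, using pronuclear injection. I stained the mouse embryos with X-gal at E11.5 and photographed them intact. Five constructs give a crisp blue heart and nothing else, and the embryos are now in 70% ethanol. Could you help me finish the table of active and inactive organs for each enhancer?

Leave the liver column open until you have sections. Intact embryos can conceal liver staining even when the pattern looks crisp, probably because the liver has its own colour and sits directly beneath the heart. Cover all fourteen constructs, starting with your five heart positives and any accessible in fetal liver. Embed through graded ethanol and paraffin:alcohol mixtures, omitting xylene, which can dissolve the stain. Examine 5 µm sections through both organs without counterstain, and require three independent embryos to agree. Enter any unsectioned liver negative as "not detected in whole mount".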